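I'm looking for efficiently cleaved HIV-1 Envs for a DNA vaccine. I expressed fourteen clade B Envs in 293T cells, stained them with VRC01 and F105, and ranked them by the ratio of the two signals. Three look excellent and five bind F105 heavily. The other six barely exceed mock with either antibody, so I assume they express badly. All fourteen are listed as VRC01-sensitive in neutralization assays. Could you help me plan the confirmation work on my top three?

Bring the six dim Envs back first. Shielding by the glycan at position 197 can leave an abundant, well-cleaved Env almost unstained by VRC01, even when VRC01 neutralizes its pseudovirus. A closed trimer also hides the F105 epitope, so your ratio may be dividing noise by noise.

1. Measure expression with 2G12 and PGT121, which bind outside the CD4 binding site and largely ignore cleavage. Use both, because either epitope can be missing.
2. Titrate cleavage-dependent PGT151 and PGT145, and non-neutralizing F105, b6 and 39F. Don't substitute PG9, which can bind uncleaved Env equally well.
3. For each antibody, calculate (sample fluorescence − mock)/(marker fluorescence − marker mock). Set cutoffs from known cleaved and uncleaved controls normalized to the same marker.
4. Read the scores separately. Keep Envs with strong PGT151 and weak non-neutralizing binding, whatever VRC01 shows. Drop strong non-neutralizing binders as uncleaved or open. Expressed Envs that bind neither are unresolved. PGT145 binding adds support, but some cleaved Envs lack its epitope.
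5. Compare kept and unresolved Envs with their own cleavage-defective mutants. Expression should hold steady while non-neutralizing binding rises, showing that those epitopes were hidden. The rise may be only about twofold.
6. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that binds the isolate. Look for gp120 with little gp160, beside an uncleaved control. Shedding induced by soluble CD4 is supportive but doesn't measure the cleaved fraction.

If a cleaved candidate binds VRC01 poorly and has the 197 glycan, try N197D in the vaccine construct, checking that quaternary antibody binding persists and 17b binding stays low.

The evidence for this staining problem is narrow and gives no failure rate, universal cutoffs or proof of better immunization, so let your blots decide. Soluble versions need their own tests.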